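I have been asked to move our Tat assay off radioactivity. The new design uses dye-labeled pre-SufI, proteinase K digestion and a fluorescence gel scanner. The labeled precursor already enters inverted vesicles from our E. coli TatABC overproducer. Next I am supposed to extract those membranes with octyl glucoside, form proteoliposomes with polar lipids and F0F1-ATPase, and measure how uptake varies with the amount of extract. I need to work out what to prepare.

The extraction is what catches my eye: however active the source membranes, too little of their glycolipid MPIase will reach my proteoliposomes to support transport. I need purified MPIase first. I will make donor liposomes with 25% each of MPIase and dioleoylglycerol relative to phospholipid, then mix one part with four parts proteoliposomes, by phospholipid, giving about 5% each. Three freeze-thaw-sonication rounds and 0.4 µm extrusion follow. Donors with dioleoylglycerol alone are my control. On the scanner I must count protected precursor too, since the signal peptide may stay attached.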